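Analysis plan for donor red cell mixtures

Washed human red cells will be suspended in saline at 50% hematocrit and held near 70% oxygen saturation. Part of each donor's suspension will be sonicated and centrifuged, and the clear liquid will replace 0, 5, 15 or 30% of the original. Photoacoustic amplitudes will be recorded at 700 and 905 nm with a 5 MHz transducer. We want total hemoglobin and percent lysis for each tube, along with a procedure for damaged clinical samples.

Estimate lysate fraction against each donor's unlysed baseline, and test unspun lysate before applying any calibration to clinical samples. In these mixtures, apparent hemoglobin tracks intact cells, falling by about a third at 30% lysate while estimated saturation barely moves. Read at face value, the tubes would appear to have low hematocrit.

For the primary analysis, we will divide each amplitude by fluence and gain to obtain a. At both wavelengths we will write a = εO·CO + εD·CD, using tabulated extinction coefficients for oxyhemoglobin and deoxyhemoglobin, and solve for the two apparent concentrations. Their sum is T. The lysate fraction will be 1 − T/T0, with T0 from that donor's 0% tube. The 5% tube may be indistinguishable from baseline, and higher fractions can be about ten points off. Agreement with a standard hemolysis assay has not been examined.

The deciding experiment concerns the centrifugation. It may remove hemoglobin with the debris, in which case the formula could underestimate lysis in blood from which nothing was taken. In each of three preparations, we will freeze-thaw some suspension, confirm lysis by microscopy and discard nothing. This will be mixed 30:70 with intact suspension. An assay that lyses all cells must show equal hemoglobin in the mixture and the unlysed control. Their amplitudes will then be compared with oxygenation, temperature, stirring and geometry matched. A 30:70 saline dilution must clearly lower the signal, or we will correct the setup and repeat.

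If the unspun mixture also reads low, we will stop interpreting the signal in hemolysed samples as total hemoglobin, without claiming to have found the mechanism. We will try a lysis calibration with unspun standards and adopt it only if it agrees with a free-hemoglobin assay in hemolysed samples.

If only saline reads low, we will retain the hemoglobin calibration up to 30% lysis and determine clinical hemolysis from supernatant free hemoglobin.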